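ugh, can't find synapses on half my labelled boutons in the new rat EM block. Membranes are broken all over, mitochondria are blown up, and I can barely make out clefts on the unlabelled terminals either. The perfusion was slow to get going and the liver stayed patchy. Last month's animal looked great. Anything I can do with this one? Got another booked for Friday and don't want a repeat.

That's almost certainly poor fixation from the perfusion, and it can't be reversed. Check another block or two for better regions, but exclude damaged tissue from synapse counts, since missing clefts mean nothing there. Remaining sections may still serve for light microscopic tracing.

For Friday:

1. Make fresh fixative to last month's recipe, clear bubbles from the line and measure the flow beforehand.
2. Clamp a blunt cannula in the ascending aorta and cut the right atrium, aiming for flow within a minute of opening the diaphragm.
3. Flush with heparinised saline for about 30 seconds, then run 400 to 500 ml fixative at 25 to 35 ml/min.
4. Reposition immediately if the liver isn't clearing or the lungs swell.

Check one section's ultrastructure before processing the rest.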